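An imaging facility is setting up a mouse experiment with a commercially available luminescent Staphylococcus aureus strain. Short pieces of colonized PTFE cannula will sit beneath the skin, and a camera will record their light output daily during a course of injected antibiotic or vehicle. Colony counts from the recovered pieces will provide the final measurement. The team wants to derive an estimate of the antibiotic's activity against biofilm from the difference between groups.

A quick comparison using whole cannulas could label an active antibiotic a failure. Both light and colonies come partly from the bore, which has no flow and becomes blocked by tissue and immune cells, probably impeding drug delivery.

Consider a simplified implant carrying N bacteria without treatment. Let a fraction f be completely sheltered, and let a fraction s of the remainder survive treatment. Then:

Treated count = N[f + (1 − f)s]

Observed log reduction = −log10[f + (1 − f)s]

Even when s is zero, the reduction cannot exceed −log10(f). If half the bacteria are sheltered, a perfect drug scores only about 0.3 log. Extra mice or images cannot lift that ceiling. To measure the desired quantity, −log10(s), we must bring f toward zero, which leads to the procedure.

First, remove the enclosure. Cut equal lengths of 0.5 to 1 cm and **split them lengthwise before inoculation**. Coat with serum overnight, expose to about 10⁶ cells/mL at 37°C for 90 minutes, rinse, and confirm consistent adhesion by plating spares.

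Second, bring the biofilm to the drug supply. **Place the opened bore downward on the underlying tissue** in both groups, ensuring that pieces neither roll over nor overlap.

Third, let N settle by treating at the plateau of untreated counts. Verify the provisional three days, which derives from mice given dexamethasone. Pilot vehicle against a reference such as intraperitoneal vancomycin, 55 mg/kg twice daily for five days.

Finally, document orientation and blockage at explantation. Average log10 CFU within animals and take the control mean minus the treated mean. Use light as supporting evidence, since it also depends on metabolism. Add a pretreatment group to identify actual killing, and replicate independently.

The real f is poorly known and may be small for some drugs. Comparing whole with split pieces tests its importance and should precede any claim of tolerance if the reference fails. The final estimate applies to exposed biofilm and cannot predict clearance inside a closed cannula.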